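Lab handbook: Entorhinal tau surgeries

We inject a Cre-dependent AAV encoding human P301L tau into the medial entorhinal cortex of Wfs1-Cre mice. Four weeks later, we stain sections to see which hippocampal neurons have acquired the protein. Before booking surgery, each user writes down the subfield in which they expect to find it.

1. Choose depth and destination together, because Wfs1-Cre alone does not confine spread to CA1.
2. At AP −4.85 and ML +3.45 mm from bregma, use DV −3.3 mm for CA1-selective spread. At DV −3.7 mm, expect dentate gyrus tau with weaker CA1 labeling, even when Cre works properly.
3. Pilot both depths with a Cre-dependent reporter, because the evidence is limited and establishes no sharp boundary.
4. Classify placements blind to hippocampal staining, and analyze dorsal and ventral animals separately, because pooling mixes different destinations.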